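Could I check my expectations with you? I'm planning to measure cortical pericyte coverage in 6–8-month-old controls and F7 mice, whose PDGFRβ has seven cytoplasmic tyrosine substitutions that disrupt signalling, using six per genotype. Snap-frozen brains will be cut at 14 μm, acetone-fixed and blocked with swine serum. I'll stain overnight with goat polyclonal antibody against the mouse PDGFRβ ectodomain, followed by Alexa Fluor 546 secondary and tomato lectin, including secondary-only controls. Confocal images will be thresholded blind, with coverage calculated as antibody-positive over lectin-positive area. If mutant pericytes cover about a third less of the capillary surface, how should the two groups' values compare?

I'd expect the F7 values to be about two-thirds of the control values. If controls come out at, say, 80% coverage, mutants should be around 53%.

The one thing that gives me pause is that you're staining the mutated protein itself. Would mutant pericytes be harder to see? The seven substitutions are cytoplasmic, though, and your polyclonal recognises several epitopes on the unchanged ectodomain, so binding should be preserved. The receptor is also expressed from its own locus, and the changes remove signalling docking sites without preventing its production. And since you're measuring thresholded area, a modest difference in brightness should matter little. Whole processes would have to fade below threshold, which I have no good reason to expect with such an abundant pericyte protein.

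Dividing by lectin area accounts for differences in how much vessel each field contains. So, with the same imaging settings and your blind thresholding, the ratio should track coverage, and the mean of your six mutants should be roughly a third lower.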